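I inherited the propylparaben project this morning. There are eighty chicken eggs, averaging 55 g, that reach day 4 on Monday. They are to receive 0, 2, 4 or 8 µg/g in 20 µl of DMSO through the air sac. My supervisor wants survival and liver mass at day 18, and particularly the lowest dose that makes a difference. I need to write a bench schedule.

Each death in my final table will come from some mix of natural failure, injection injury, solvent and paraben. The solvent's share probably depends on posture, since an early embryo floats to the top, and in a standing egg that is just below my droplet. Reportedly, a few minutes there is enough to increase losses.

If I dosed all eighty before sealing, the earliest would stand longest, and my lowest effective dose might merely reflect the queue. My schedule must therefore minimise each egg's interval between injection and lying flat.

I'll do everything slow beforehand: candling, labelling, shuffling the treatment order, melting paraffin and preparing 5.5, 11 and 22 µg/µl solutions. Then I'll disinfect, drill, dose onto the unbroken membrane, seal and lay down each egg before touching its neighbour. Notes come afterwards. The eggs go back to random incubator slots, still on their sides.

I know of no controlled test of this, so I'll first practise on spares, with some left uninjected. Losing up to roughly one in ten wouldn't alarm me. I'll also save tissue to verify uptake.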